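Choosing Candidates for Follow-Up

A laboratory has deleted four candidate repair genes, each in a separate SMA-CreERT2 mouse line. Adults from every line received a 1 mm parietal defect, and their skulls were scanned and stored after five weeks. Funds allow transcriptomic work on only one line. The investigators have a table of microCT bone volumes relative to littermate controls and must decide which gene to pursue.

Ranking those volumes risks ranking noise. The dural surface supplies around 60% of new bone and mostly escapes this driver, so even an important gene may scarcely shift the total.

Build the ranking from histology. On sections through each defect's center, measure new bone above the old outer cortex, past the cut edge and under the old inner cortex as separate areas. Average within animals, then compare each line with its littermates wherever injured reporters show recombination, normally the first two locations. Choose by the size and precision of those differences.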